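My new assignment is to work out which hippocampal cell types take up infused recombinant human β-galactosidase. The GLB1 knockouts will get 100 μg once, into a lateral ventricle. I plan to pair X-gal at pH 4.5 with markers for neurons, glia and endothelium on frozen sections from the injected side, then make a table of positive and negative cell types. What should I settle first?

Above all, I should schedule collection for 48 hours. Neurons stain then, whereas at 3 or 24 hours the color sits around vessel-like structures. An early harvest could have me wrongly listing neurons as cells the enzyme never reaches.

Since that pattern was assessed only by eye, I'll test it in two or three dosed mice apiece at 24 and 48 hours, stained together with my neuronal marker and wild-type and untreated knockout controls. If it holds, I'll build the table from 48-hour brains.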